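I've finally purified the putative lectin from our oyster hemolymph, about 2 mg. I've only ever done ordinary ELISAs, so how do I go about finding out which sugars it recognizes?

Start with a competition assay, which runs much like an ELISA. Biotinylate about 200 µg in amine-free buffer and freeze the rest in aliquots. Coat mucin, fetuin, asialofetuin and mannan at 10 µg/ml, block with BSA rather than milk, and add lectin at 0.1 to 20 µg/ml. Detect with streptavidin-HRP. Use Tris-buffered saline with 5 to 10 mM calcium chloride throughout, since many oyster lectins need calcium.

On the best coating, preincubate a half-maximal lectin dose for 30 minutes with 1 to 100 mM mannose, glucose, galactose, fucose, GlcNAc, GalNAc, lactose or neutralized sialic acid, and rank their inhibition. Include EDTA to check metal dependence.

If labeling kills activity, use inhibition of rabbit red cell agglutination instead. For fine specificity, send about 100 µg to a glycan array facility.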